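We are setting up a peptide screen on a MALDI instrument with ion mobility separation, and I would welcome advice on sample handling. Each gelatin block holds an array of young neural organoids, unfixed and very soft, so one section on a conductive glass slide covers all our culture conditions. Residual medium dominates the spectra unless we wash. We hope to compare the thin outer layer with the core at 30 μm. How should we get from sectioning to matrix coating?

Plan around how the wash liquid leaves. With a nitrogen jet or a desiccator, capillary forces can fissure weak tissue, and ion mobility cannot put a displaced outer layer back. I would try supercritical CO₂ drying, which avoids those forces.

Find a critical point dryer that fits your slides; cleanrooms often own one. Dip each slide in ice-cold 150 mM ammonium acetate (10 s), then pure isopropanol (30 s), and lay it at once under isopropanol in the chamber. Above all, keep the entire array wet. Run a 90 s slow fill and a 30 s normal fill of bone-dry liquid CO₂, followed by a purge of 4 min or until the alcohol is gone. After 4 min above 1200 psi and 31 °C, lower the pressure gently to 550 psi with the heat on. Vent, then coat.

This rests on qualitative planarian evidence, so dry some serial sections conventionally and score fissures, peptide strength and signal beyond the organoid edges. Skip the extra step if those survive well. Any lipid or metabolite readout needs separate validation, because the solvents may remove them.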